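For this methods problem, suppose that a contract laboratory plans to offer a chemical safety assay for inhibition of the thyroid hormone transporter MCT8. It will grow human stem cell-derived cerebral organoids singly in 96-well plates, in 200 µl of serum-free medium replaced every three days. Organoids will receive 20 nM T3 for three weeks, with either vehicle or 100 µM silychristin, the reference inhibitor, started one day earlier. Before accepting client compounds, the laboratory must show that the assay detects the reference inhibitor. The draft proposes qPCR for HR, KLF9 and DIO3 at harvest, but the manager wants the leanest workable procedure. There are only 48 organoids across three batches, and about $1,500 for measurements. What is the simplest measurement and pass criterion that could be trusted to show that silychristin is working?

The proposed transcripts are sensible markers of T3 action, but they sit several steps from transport. Over three weeks at 20 nM, residual entry might sustain their induction despite MCT8 inhibition, while variable organoid composition or toxicity could shift them independently. With few organoids, that risks an ambiguous result.

The discarded medium offers a more direct readout. Each well receives 20 nM × 200 µl = 4 pmol of T3, and immature neural tissue expresses DIO3, which degrades T3 after uptake. One organoid could plausibly consume much of that small supply in three days, so blocking entry should leave more behind.

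Adsorption to plastic or spontaneous decay could mimic consumption, and silychristin could disturb an immunoassay, but matched cell-free wells would expose all three. Serum contributes no hormone here. Mass spectrometry of metabolites would add specificity but could strain the budget. Direct deiodinase inhibition would also spare T3, which matters for unknown client compounds but much less for an established MCT8 inhibitor. Smaller or dying organoids remain a real alternative explanation.

The leanest plan is therefore a total T3 immunoassay on three-day spent medium from the final change, diluted into range, in place of qPCR. Use eight organoids per arm per batch (8 × 2 × 3 = 48). Pass the assay if, in every batch, vehicle organoids clearly deplete T3 and silychristin at least halves that depletion, with the 95% confidence interval for the difference excluding zero. Halving is a proposed threshold to fix beforehand.

The two precautions are to calculate depletion against cell-free wells incubated with and without silychristin, and to confirm comparable organoid size and integrity by microscopy. Substantially more T3 should remain with silychristin. Confidence is high in that direction but moderate in the magnitude, since these organoids' clearance rate is unmeasured.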